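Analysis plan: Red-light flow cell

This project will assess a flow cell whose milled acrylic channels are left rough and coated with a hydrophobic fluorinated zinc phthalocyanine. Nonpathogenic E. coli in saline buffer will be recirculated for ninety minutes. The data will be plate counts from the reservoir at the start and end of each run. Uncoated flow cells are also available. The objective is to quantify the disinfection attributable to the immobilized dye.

Design. Coated and uncoated units will each be operated illuminated and dark, in at least triplicate, with equal roughness, flow, aeration, temperature and sampling times.

Primary estimate. Each run will yield L = log10(start count / end count). Assuming that losses act independently, we will report [L(coated, illuminated) − L(coated, dark)] − [L(uncoated, illuminated) − L(uncoated, dark)]. The second bracket accounts for injury from light or heat alone.

Rationale. Direct subtraction of the uncoated loss will not be used. Rough polymer may retain a large fraction of cells, whereas the fluorinated surface may retain hardly any. That subtraction would correct for a loss absent from the working unit and bias its performance downward. Because support for reduced adhesion is limited to one strain and coating, our own dark runs will establish the baseline.

Decision rules. If coated dark loss is negligible and the uncoated arms agree, virtually all reduction will be attributed to photosensitization, however large the separately reported uncoated loss. If coated dark loss is substantial, or light-induced attachment must be excluded, we will recover and plate wall-bound cells and compare total survivors.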